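Someone measuring how an ionic liquid wets carbon would naturally assume that a coating verified beforehand is still there beneath the droplets. At larger doses, however, the liquid can push the thin carbon aside, so the measurement describes exposed support. In general, applying a liquid can dismantle the very arrangement that it was meant to test.

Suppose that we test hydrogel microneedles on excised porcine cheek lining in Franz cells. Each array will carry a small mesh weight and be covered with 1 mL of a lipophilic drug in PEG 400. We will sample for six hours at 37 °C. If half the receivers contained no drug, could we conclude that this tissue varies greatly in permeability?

That conclusion assumes that the array, like the carbon, stays where it was put. In skin, loose permeable weights can let needles out before they take up tissue water. They then stay unswollen in PEG 400 and deliver nothing. For cheek lining this is only a suspicion, but it would make a mounting fault look like biological variation. Inspection should distinguish the two.

1. Examine the blank cells. An imprint with unswollen needles points to lost retention. Wet mucosa might swell displaced needles, so check their position too.
2. Repeat with a spacer around each array, piloting 0.5 mm for swelling room.
3. Insert for 30 seconds, clamp a rigid open grid over the spacer, and then flood the donor.
4. Compare tissues only where the needles finish swollen and embedded.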